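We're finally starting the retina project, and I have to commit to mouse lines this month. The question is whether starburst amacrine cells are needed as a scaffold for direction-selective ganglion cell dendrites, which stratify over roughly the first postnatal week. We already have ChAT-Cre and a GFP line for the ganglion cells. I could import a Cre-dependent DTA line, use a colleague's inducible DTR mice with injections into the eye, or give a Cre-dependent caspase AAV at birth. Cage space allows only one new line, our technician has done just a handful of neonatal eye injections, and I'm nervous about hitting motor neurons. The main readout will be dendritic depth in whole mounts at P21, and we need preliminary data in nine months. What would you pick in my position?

I'd take your colleague's inducible DTR mice and inject diphtheria toxin into one eye at P0 to P1. It is the only option that combines local delivery with killing fast enough for your question. ChAT-Cre with DTA would kill motor neurons, so expect death around birth. Caspase AAV needs the same injections and typically a week or more to work well, so it is better for asking about maintenance.

Toxin escaping the eye can still reach motor neurons, so pilot the dose. As a starting range, I'd try roughly 0.03, 0.1 and 0.3 ng per eye in about 0.3 µl, adjusting upward if needed and using single-use aliquots. Give the other eye vehicle, and include toxin-injected littermates lacking Cre or DTR. Watch feeding, weight, righting and breathing, with agreed humane endpoints. Have your technician practice now with Fast Green and a pulled glass pipette, since injection damage can itself disturb lamination.

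The main scientific risk is killing too late, because starburst processes are already forming layers around birth. Count ON and OFF starbursts at P3 and P5, using Sox2 alongside ChAT, and take the lowest dose that removes about 90% or more. Check the vehicle eye for loss too. Normal dendrites at P21 mean little unless the scaffold disappeared early, so collect some retinas at P7, which also helps separate failed targeting from later drift.

Ablation also removes the ChAT bands you would normally use to measure depth. Use a nuclear stain to express depth as a fraction of the inner plexiform layer, add an independent marker such as VGLUT3, and mount with spacers.

Start the protocol amendment and cross ChAT-Cre to your GFP line now, then breed those mice to DTR homozygotes. Allow about four months for breeding and the pilot, leaving time for two cohorts. If effective doses make pups sick, use a lower dose and compare depleted patches with spared regions of the same retina.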